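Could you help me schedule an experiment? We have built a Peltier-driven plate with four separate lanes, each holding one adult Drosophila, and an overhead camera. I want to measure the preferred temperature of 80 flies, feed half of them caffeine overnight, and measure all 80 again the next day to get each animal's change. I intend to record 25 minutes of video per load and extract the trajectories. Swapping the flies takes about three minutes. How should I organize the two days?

Replace each video with one photograph at three minutes. An isolated fly has usually settled by then, and its position tells you about as much about preference as it would at ten or twenty minutes. Trajectories are worth having only if you also want to study movement.

Your twenty loads would take 20 × 28 minutes, or over nine hours. Preference warms through the day, and any caffeine effect could fade while flies wait. At six minutes per load, you finish in two hours.

1. Establish 18–30°C along every lane, with Fluon on the walls and lid, and let the plate equilibrate for about ten minutes. Keep the lighting constant, the room around 25°C and humidity at 50–65%.
2. Map position to temperature in each lane with a contact probe.
3. Test the timing on spare flies, because support for three minutes is thin and comes from a different runway. Read about a dozen flies at each of 3, 10 and 20 minutes, and do the same with caffeine-fed flies. Choose a longer trial only if readings drift enough to matter for your expected change.
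4. Check that untreated flies choose warmer positions later in the day, cooler ones when kept in darkness, and similar ones from one day to the next.
5. Reserve the same two mid-afternoon hours on both days. Put two caffeine flies and two controls in each load, rotating the groups among lanes between loads. Each fly keeps its lane and time slot.
6. Stagger removal from the overnight food so that every fly has the same interval before testing.
7. Load the flies, leave them alone for three minutes, take the photograph and convert each position to a temperature. Retrieve them and recheck the gradient.
8. Subtract each fly's first value from its second, then compare those changes between groups.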